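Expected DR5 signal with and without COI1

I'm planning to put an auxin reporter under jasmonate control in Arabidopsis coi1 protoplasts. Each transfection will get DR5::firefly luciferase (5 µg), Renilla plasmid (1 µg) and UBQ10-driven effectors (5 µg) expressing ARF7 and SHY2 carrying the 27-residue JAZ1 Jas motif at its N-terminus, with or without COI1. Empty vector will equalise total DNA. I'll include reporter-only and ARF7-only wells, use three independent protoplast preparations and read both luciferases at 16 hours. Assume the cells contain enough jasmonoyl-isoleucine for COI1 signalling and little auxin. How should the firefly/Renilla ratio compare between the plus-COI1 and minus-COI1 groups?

Let's follow the signs through the circuit. ARF7 activates DR5, and SHY2 binds ARF7 and represses it. With little auxin, SHY2's own degron is used only slowly, so the fusion should accumulate in coi1 cells. When we restore COI1, jasmonoyl-isoleucine lets it bind the Jas motif and send the fusion for degradation, freeing ARF7.

Our first concern is that COI1 recognition was worked out on JAZ proteins, and we are giving it an Aux/IAA. It needs an exposed degron, a substrate in the nucleus and accessible lysines for ubiquitination. The Jas motif supplies the COI1 contact and can destabilise unrelated proteins, which is how fluorescent jasmonate sensors work. SHY2 is nuclear and already a good substrate for the closely related TIR1 ligase, and its flexible N-terminus is unlikely to bury the tag. We therefore have the properties the mechanism needs.

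We should also ask whether the tag could disable repression, since SHY2's TOPLESS-binding motif lies near that end. It would have to block most repression to erase our comparison. But that short motif remains intact and works in many fusion contexts, while the ARF-binding domain sits at the other end. The ARF7-only wells will show how much repression we have.

Finally, UBQ10 could make the repressor faster than COI1 clears it. To hide the effect, enough would have to remain to keep ARF7 fully repressed. With COI1 also strongly expressed, acting catalytically and supplied with ligand over 16 hours, incomplete relief is much more likely than none.

So we expect a higher firefly/Renilla ratio with COI1 than without it. The minus-COI1 group should sit low, towards the reporter-only level, and the plus-COI1 group should rise towards the ARF7-only level, probably without fully reaching it. The exact fold change will depend on expression and turnover.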